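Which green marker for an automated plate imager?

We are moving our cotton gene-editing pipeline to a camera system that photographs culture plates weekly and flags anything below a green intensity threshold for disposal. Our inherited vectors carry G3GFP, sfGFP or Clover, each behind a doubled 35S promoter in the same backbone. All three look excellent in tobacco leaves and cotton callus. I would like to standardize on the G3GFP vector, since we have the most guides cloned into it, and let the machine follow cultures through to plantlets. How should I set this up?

Best answer: Standardize on sfGFP or Clover. G3GFP is strong in cotton callus but turns pale in somatic embryos, while those two stay bright with the same vector and promoter. A threshold set on G3GFP callus could therefore send transformed embryos to the bin. You might then blame the promoter, although doubled 35S can give strong signal in embryos four months after transformation.

Before letting the machine discard anything, validate the marker after differentiation:

1. Treat your tobacco images only as confirmation that the constructs work.
2. Regenerate any candidate beside sfGFP or Clover, keeping the backbone and promoter identical. Use several independent lines of each, because insertion site also affects brightness.
3. Photograph callus, embryos at matching stages and regenerated organs. Turn off automatic exposure, fix the settings within each color and include empty-vector tissue at every stage.
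4. For each stage, calculate (candidate signal − empty-vector signal) / (reference signal − empty-vector signal). A ratio that drops after differentiation across lines points to the variant. If both proteins fade, investigate the promoter or tissue.
5. Check dim material by PCR and western blot before labeling it untransformed or silenced. Score young leaves, since old Clover leaves can look dimmer despite holding more of the protein, possibly because of chlorophyll.
6. Confirm that fluorescence segregates with the transgene in the progeny.

If the camera has a red channel, tdTomato is a particularly good screening marker, and it also turns tissue pink in white light. It is twice the usual size, so the dimmer but stable mCherry may suit fusions better. Avoid mRuby2, which is barely detectable in embryos.

These rankings are qualitative and rest on one cultivar, and the cause of fading is unknown. Take your actual thresholds from your own images at each stage.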